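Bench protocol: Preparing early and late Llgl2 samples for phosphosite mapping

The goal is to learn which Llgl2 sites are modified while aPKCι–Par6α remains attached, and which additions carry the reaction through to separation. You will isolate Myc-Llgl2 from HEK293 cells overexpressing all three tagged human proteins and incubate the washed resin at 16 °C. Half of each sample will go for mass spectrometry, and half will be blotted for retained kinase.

1. Treat the resin first with 10 μM ADP in 10 mM MgCl₂. Otherwise, ATP strips off most of the kinase before your early sample is taken, with no regulator needed.
2. Start one tube with 100 μM ATP alone. Most kinase should stay put, giving you the bound reference.
3. Start another with 100 μM ATP, 1.4 μM Cdc42 Q61L, 100 μM GTPγS and 100 μM Crumbs3 C-terminal peptide. This combination takes release to completion.
4. Run mock-treated resin in parallel to confirm what the ADP changes.
5. Withdraw samples at 2.5 and 15 minutes, and blot before mapping so that you know each sample's binding state.

Why does untreated resin respond to ATP alone? The best guess is that purification removes ADP held by the stalled kinase, bypassing the slow ADP exit that the regulators hasten. Added ADP might instead merely inhibit the enzyme while the regulators weaken binding independently. The treatment works on either account, so include it, and submit samples once the blot shows retention with ATP alone and release with the full mixture.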